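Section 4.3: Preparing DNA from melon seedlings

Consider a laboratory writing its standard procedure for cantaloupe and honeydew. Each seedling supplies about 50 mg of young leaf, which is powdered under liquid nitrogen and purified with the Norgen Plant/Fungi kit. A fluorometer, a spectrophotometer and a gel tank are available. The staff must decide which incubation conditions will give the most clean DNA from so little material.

A column yield reflects both the DNA released from tissue and the share of it that binds to silica. A treatment intended to help release can therefore reduce recovery. The customary 65°C lysis can do so in this CTAB-based kit, perhaps because it brings more polysaccharide into solution.

For young melon leaves, incubate the lysate for ten minutes at about 25°C, inverting two or three times, and keep the remaining steps unchanged. Expect roughly 50% more DNA, generally with better A260/A230 and comparable integrity. Avoid colder conditions, which can precipitate CTAB.

This advice has not been widely replicated. Before adopting it, divide about ten frozen powders equally between the two temperatures and compute the geometric mean of the paired fluorometric ratios, exp(mean(ln(unheated/heated))). If heat depresses both yield and A260/A230, suspect co-extracted contaminants.

Assess every species separately. Arabidopsis is unlikely to benefit, and 65°C remains the starting point for grasses and SDS-based kits. The effect in older leaves or other CTAB kits is unknown.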